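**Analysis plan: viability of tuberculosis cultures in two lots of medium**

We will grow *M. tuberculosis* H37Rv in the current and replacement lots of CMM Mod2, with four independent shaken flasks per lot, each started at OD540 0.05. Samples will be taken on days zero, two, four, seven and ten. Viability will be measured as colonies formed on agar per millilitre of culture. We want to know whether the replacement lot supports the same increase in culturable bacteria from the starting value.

The usual analysis compares each flask with its own starting value and reads a change in the viability measurement as a change in culturable bacteria. That reasoning is flawed when the measurement is the calcein-only fraction from flow cytometry. Young H37Rv stained with calcein violet-AM and Sytox green and then fixed reads about 90–95% calcein-only, but after about four days cells move into the double-positive region while colony numbers are still going up.

Here the measurement is the colony count itself. No dye or gate contributes to it, so a change in staining cannot distort it, whatever the reason for that change. The ordinary analysis applies.

1. At each sampling time, we will prepare tenfold serial dilutions, plate a known volume and incubate according to the laboratory's standard procedure.
2. We will count plates within the usual countable range and calculate colony-forming units per millilitre as colonies divided by the product of the volume plated, in millilitres, and the dilution, expressed as a fraction.
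3. Replicate plates will be averaged to give one value per flask per day. The flask is the experimental unit.
4. We will take base-ten logarithms and subtract each flask's day-zero value from its later values.
5. These changes will be plotted against time, showing the individual flasks and the mean for each lot. Days seven and ten will be handled exactly like the earlier days.
6. The primary comparison will be the difference between lots in mean log increase at day ten, with a Welch 95% confidence interval. Raising ten to the power of that difference and its limits will express the result as a ratio of fold increases.

We will use all five sampling days, keep day zero as each flask's reference, and judge the replacement lot on the day-ten ratio and its interval.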